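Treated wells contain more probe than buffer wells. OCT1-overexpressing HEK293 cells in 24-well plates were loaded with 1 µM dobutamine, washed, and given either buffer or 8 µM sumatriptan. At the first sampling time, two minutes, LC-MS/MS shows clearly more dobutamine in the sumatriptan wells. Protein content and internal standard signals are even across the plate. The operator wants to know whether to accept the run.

Sumatriptan is carried into the cells by OCT1, so its internal concentration can quickly exceed the 8 µM outside. The likely cause is real inhibition of efflux, possibly at the inner face, although the site is unproven. Under conditions like these, allow for about double the retention by two minutes. That expectation is narrowly supported and may not hold for other pairs.

Do not reject the run because S/(Km + S) suggests low occupancy and slightly faster exchange. That calculation describes uptake. A failure to inhibit dobutamine uptake would not rule out the effect either.

To confirm it, reload fresh cells for 60 minutes, wash twice, and sample both conditions at 0, 0.25, 0.5, 2, 5 and 10 minutes. Check that starting contents match. With equal loading, a twofold gap means the buffer wells have already lost at least half their probe. Include empty-vector cells and quantify cellular sumatriptan. If the gap repeats and depends on OCT1, accept it and report treated-to-buffer ratios.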